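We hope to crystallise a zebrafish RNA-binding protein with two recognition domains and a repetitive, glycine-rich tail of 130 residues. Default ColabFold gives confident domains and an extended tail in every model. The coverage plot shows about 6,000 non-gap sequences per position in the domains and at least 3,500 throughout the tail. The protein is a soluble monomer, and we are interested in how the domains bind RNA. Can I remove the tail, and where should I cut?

Yes, making a truncated construct is reasonable. Predicted coil in a glycine-rich region is suspect when the default MMseqs2 search has left it almost unaligned, and that calls for a new search with Jackhmmer. Your tail has thousands of sequences at every position, so missing coverage does not explain its appearance. Another search is unlikely to help, and you can design from the models you have.

Locate the end of the second domain using the fall in pLDDT and the boundary of its block in the predicted aligned error plot. Make two or three constructs ending roughly 5 to 15 residues beyond its last secondary structure element, preserving any conserved residues at that edge. Express them on a small scale, and choose those that give a single peak on size-exclusion chromatography and a clear melting transition.

Compare RNA binding with that of the full protein before setting up crystal screens, since flexible tails can contribute affinity. In your paper, describe the deleted segment as predicted to be disordered.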